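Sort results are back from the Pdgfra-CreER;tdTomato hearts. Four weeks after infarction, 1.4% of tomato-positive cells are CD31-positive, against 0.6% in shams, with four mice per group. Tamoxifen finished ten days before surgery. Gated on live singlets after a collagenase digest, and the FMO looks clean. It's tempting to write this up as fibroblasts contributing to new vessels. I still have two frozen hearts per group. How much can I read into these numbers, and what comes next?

I wouldn't read a fibroblast contribution into this yet. A 0.8 percentage point difference could easily come from endothelial fragments or tightly attached cells, which pass singlet gates and may increase in infarct digests. The FMO can't detect either. Alternatively, a few endothelial cells labeled at induction may have expanded, as your sham signal allows. True conversion is least likely, and lineage tracing generally finds that new vessels come from existing endothelium.

1. Section the frozen hearts, assuming they were fixed first, since tomato leaches from unfixed tissue. Stain for ERG, CD31 and PDGFRα, and take confocal stacks of infarct, border and remote zones.
2. Score blind for ERG-positive nuclei inside tomato-positive cells lining a lumen, covering a few thousand endothelial cells per heart. Tomato cells merely hugging vessels support an artifact. Two hearts per group give only a qualitative answer.
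3. On the next sort, add a DNA dye for doublets and image the double positives, looking for attached cells or patchy CD31. Get absolute counts, because fibroblast expansion changes your denominator.
4. If real labeled endothelium appears, add presurgery and oil-only controls, extend washout to three or four weeks to exclude residual tamoxifen, and inject lectin to show perfusion.

I'd only claim conversion if it survives those checks and repeats with a second driver, such as Tcf21-MerCreMer.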